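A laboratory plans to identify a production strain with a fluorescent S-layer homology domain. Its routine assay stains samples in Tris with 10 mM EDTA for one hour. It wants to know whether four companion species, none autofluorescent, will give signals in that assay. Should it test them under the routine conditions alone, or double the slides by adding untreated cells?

Background glow is the familiar concern, but these species do not fluoresce. More interesting is that the buffer disturbs the surface under examination, and such treatments can remove exposed components before they are detected. EDTA can indeed abolish this kind of labelling in some species, probably by stripping their ligands.

That becomes an error only when darkness is taken to describe the untreated organism. Here the question concerns the assay itself, in which every future sample will meet the same EDTA. A species darkened by it gives no interfering signal, whatever its native surface binds, so untreated slides could not change the decision.

The first option is right. Stain all four species by the routine procedure, alongside the production strain, and report which give signals in that assay.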